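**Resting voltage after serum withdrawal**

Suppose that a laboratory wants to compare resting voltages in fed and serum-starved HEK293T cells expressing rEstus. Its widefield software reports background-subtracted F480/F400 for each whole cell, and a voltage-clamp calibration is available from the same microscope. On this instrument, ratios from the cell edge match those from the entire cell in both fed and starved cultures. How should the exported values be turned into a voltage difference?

The exported ratios can be used directly. Whole-cell regions mislead when internal spots, bright at 400 nm but dim at 480 nm, drag the ratio below its membrane value and mimic depolarization. Here the two regions agree under both conditions, so either is suitable.

Convert each ratio R within the calibration's sloping range using V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], where Vhalf is the fitted midpoint, k the slope factor, ΔR the span and Rmax the upper plateau. Average the voltages within each culture, and report the starved-minus-fed difference across replicate cultures.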